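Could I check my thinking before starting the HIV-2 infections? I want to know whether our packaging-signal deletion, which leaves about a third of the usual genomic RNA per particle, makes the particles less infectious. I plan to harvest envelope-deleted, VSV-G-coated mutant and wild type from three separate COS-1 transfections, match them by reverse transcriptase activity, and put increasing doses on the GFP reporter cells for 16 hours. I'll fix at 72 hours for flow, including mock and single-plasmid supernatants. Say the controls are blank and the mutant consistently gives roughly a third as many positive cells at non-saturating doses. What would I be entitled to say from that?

You could say that the deletion makes the particles about threefold less infectious per unit of reverse transcriptase activity in this single-round assay, and that the loss is about what the packaging defect would predict.

I did pause over the fact that matching by reverse transcriptase gives the cells only a third as many mutant genomes. Is that an unfair comparison? It would be if you were asking how well each packaged genome performs. But you are asking about particles, and reverse transcriptase activity is a reasonable stand-in for particle number. Carrying less genomic RNA is the very defect whose consequences you want to measure. If you matched by RNA, you would add about three times as many mutant particles and cancel out that effect.

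The rest of the design supports this reading. With the envelope deleted, the virus cannot spread, so differences will not compound over the 72 hours. Both stocks enter through VSV-G, and at non-saturating doses the number of positive cells should be roughly proportional to the number of infectious units. Blank mock and single-plasmid controls argue against background fluorescence or plasmid carryover, and three separate transfections make one poor preparation an unlikely explanation.

As for mechanism, a third of the RNA giving a third of the infections means that infectivity per packaged genome is roughly unchanged. The simplest picture is that fewer mutant particles contain a genome, while those that do work about normally. You would have no need to propose an additional defect in reverse transcription or integration, although a small one could sit within the experimental error.

I would go ahead as planned, compare the slopes over the linear dose range for each pair of stocks, and report the mutant at roughly a third of wild-type infectivity, consistent with its reduced RNA packaging.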